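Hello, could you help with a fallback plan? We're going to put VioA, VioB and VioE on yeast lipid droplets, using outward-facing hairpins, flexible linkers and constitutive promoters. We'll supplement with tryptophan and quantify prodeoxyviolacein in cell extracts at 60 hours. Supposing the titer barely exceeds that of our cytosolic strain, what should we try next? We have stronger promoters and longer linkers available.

What catches my eye is that all three constructs have the same address. Once something that everyone needs is fully used, further production mostly lengthens the queue. Cells engineered to make the transporter SLC7A11 show something similar: they import less cystine than their protein level suggests, probably because a partner needed for reaching the surface is shared with other transporters.

For you, the queue would be for room on droplets. VioE has the most hydrophobic substrate, and it may lose that room to enzymes that gain little from it. Stronger promoters could worsen matters, and you might abandon a useful approach.

I'd remove anchors next. Several together can give much less product than the best alone, probably because they compete. Return VioA and VioB to the cytosol and try VioE facing each way, as inward can be better. Then test outward-facing VioA by itself. Leave VioB until last, because anchoring it can halve titer. Not every lab sees a co-anchoring cost, so recombine the helpful fusions and compare them with your best single one. Blot each protein alone and co-anchored, too. If they are competing, abundance should fall in the combination.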